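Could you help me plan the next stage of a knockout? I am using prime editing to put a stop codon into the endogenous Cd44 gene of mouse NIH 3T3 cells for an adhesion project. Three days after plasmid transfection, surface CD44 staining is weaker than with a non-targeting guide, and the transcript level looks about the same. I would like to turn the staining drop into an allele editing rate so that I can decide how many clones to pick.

Base your clone numbers on sequencing, and add a nickase control before interpreting the staining. In reporters, a targeted nickase can reduce protein with no edit and no mRNA change. Fresh pools may overstate editing at endogenous genes too, which would leave you picking too few clones. The evidence there is thinner, so measure the effect in your cells.

1. Transfect replicate wells with editor plus non-targeting guide (N), editor plus your pegRNA (P), and reverse-transcriptase-free Cas9 H840A nickase plus your pegRNA (K). Include any second nicking guide in both targeted groups.
2. After about 72 hours, stain half of each sample and extract DNA from the rest.
3. Deep-sequence the Cd44 site. Your editing rate is exact-edit reads divided by all aligned reads, with indels recorded separately.
4. From normalized staining, calculate overall loss as 1 − P/N and targeting background as 1 − K/N. Treat 1 − P/K as an unvalidated approximation of editing's contribution, and trust the reads if they conflict.
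5. Confirm CD44 loss in sequence-verified homozygous clones once the editor is gone, when this background should matter little.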